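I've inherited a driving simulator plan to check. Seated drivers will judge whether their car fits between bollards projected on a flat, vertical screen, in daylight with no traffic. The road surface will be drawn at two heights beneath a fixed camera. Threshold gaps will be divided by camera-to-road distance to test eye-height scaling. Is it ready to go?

The plan reads an observer's internal reference straight from a configuration file. If the two part company differently across conditions, the normalised score changes even when the observer's rule doesn't.

In pictured interiors, apparent eye level can stray from the vanishing point and follow a rising floor, for no known reason. Our road is a floor of sorts, although I can't assume it behaves alike. If it does, the higher road will give an inflated ratio, and we'll underrate drivers' reliance on eye height.

I want a check added first. After the gap judgments, each driver will stay seated and adjust a line to eye level eight times per road, with starts split between top and bottom. I'll convert the mean screen height above that scene's bollard bases by multiplying by bollard distance over screen distance. Comparing this with camera-to-road distance should show whether the problem extends to driving. Either way, I'll report gaps divided by each.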